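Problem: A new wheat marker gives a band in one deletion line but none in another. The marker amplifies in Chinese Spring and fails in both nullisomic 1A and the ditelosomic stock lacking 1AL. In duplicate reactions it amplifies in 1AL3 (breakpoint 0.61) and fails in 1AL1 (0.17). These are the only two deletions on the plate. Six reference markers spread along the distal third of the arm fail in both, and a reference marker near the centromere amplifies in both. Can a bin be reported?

Yes. Report the marker in the 1AL bin from 0.17 to 0.61.

A band in a deletion line can mislead when the line still carries some of the DNA it is supposed to have lost. The breakpoint describes a chromosome seen under the microscope, while PCR finds its template anywhere in the genome. The known example on this arm is 1AL6, which nominally breaks at 0.56 yet retains some markers from beyond 0.61.

This plate uses 1AL1 and 1AL3, the appropriate pair for the arm, and the distal references are missing from both. Nothing here depends on 1AL6, so score it in the ordinary way.

1. Confirm the arm. The band in Chinese Spring, together with its loss in the nullisomic and ditelosomic stocks, places the marker on 1AL.
2. Confirm that the blank is real. The duplicates agree, and the reference near the centromere shows that the 1AL1 DNA can be amplified.
3. Read the lines in breakpoint order. Everything missing from 1AL3, which keeps more of the arm, is also missing from 1AL1. The losses are nested, as they should be.
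4. Assign the bin. A band in both lines means the centromere to 0.17, a band in 1AL3 alone means 0.17–0.61, and no band in either means 0.61–1.00. Your marker has the second pattern.
5. Record the bin with the names of the two lines that define it. If a linkage position or syntenic gene order is available, compare it as usual, expecting broad agreement.

The difference between the two lanes is simply what a marker lying between the two breakpoints produces. No further deletion lines or repeat runs are needed before you report it.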